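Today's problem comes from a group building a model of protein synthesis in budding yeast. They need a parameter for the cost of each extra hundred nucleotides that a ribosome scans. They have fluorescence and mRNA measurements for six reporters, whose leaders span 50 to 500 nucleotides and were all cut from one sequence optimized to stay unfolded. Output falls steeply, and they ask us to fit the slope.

Before you fit anything, ask what else those extra nucleotides carry. A program told to avoid base pairs can do so by piling up cytosines, and certain short cytosine-rich motifs repress initiation in yeast. Longer pieces contain more copies, even when their percentage composition is identical. Your slope would charge all that repression to distance, and every prediction from the model would inherit the error.

So count the motifs in each construct. If the counts climb with length, ask for a new series. It should exclude those motifs and upstream start codons, remain unpaired within the whole mRNA, and grow only between a fixed start codon context and a fixed stretch of about 45 nucleotides at the cap. Why fix that stretch? The initiation complex lands there, so changing it may change recruitment. We do not know how much each precaution contributes, so take both.

Then confirm the transcript starts and fit protein per mRNA. As a provisional guide, expect to lose about half over this range. Even that shallow slope gives you no scanning speed, since it suggests that some other step limits the rate.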